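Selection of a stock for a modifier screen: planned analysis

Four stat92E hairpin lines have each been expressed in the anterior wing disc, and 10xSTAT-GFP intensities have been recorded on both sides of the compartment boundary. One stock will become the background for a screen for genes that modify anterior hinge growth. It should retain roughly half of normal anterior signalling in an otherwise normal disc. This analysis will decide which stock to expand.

Each compartment will be scored as its background-corrected GFP divided by that of the equivalent region in separate driver-only discs, imaged alongside. The target is about 0.5 anteriorly and 1 posteriorly. Within-disc ratios would overrate the hairpins, because Stat92E loss increases production of Unpaired, which lifts posterior signalling and can alter cell fate. A screen in that background could recover modifiers of the neighbours' response. All four lines may fail the posterior criterion, so we will also score ligand-trapping, dominant-negative Domeless and prefer it if its anterior block is sufficient.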